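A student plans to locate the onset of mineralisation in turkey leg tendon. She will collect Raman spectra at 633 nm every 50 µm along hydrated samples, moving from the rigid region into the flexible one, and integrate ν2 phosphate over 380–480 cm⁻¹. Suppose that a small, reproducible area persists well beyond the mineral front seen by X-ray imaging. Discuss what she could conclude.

Model answer: The inference rests on a weak signal measured amid a large excess of another substance. An integral includes everything within its limits, so it can remain positive when the target is absent. Likewise, in NMR of fecal extracts, broad background, probably from large molecules, is counted with the metabolites and distorts faint peaks most.

Here the abundant substance is collagenous matrix. In bone, such matrix gives a shoulder near 393 cm⁻¹, across about 380–410 cm⁻¹. Tendon probably does too, so she cannot yet claim early mineral, and risks placing its onset too far into the flexible region.

She should look for the shoulder in EDTA-demineralised tendon under identical settings. If present, it must be excluded from the mineral area and avoided as a baseline anchor, which would subtract real phosphate. She should fit 375–500 cm⁻¹ with four phosphate Gaussians and an organic Gaussian near 392 cm⁻¹, sum only the phosphate areas, and claim mineral where that sum clearly exceeds the demineralised control's.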